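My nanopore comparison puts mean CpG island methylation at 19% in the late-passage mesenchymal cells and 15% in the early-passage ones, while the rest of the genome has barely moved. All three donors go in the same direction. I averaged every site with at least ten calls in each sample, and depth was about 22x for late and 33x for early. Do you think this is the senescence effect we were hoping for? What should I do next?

It could be, but I'd first suspect that you're averaging different sites in the two groups. A ten-call minimum removes more sites at 22x than at 33x, especially if strands are counted separately. Low-confidence calls are also discarded before counting, and these can cluster at particular island CpGs. If those sites are mostly unmethylated, which is likely but depends on the caller, the shallower samples lose their lowest values and the mean rises. Agreement between donors doesn't exclude this if they all share the depth difference.

In each sample, count island sites with at least ten calls before filtering but fewer afterwards, and see whether those lost from the late cells are unmethylated in the early ones. Combine strands and recalculate using only CpGs that pass in all six samples, with the same basecalling model and one fixed confidence threshold. Then downsample the early samples to 22x and repeat your original analysis. If they climb towards 19% and the gap vanishes on shared sites, it was site dropout. If few sites are shared, pool counts within each island and compare matched islands.

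If the gap survives, test individual islands with donor as a pairing factor, for example in DSS. Gains at Polycomb targets would fit prolonged culture, while a few islands changing sharply could reflect clonal takeover. Check late-replicating domains too, since a global mean can hide the losses expected there.

Before calling it senescence, confirm that the same cultures show reduced EdU incorporation and increased p16 or senescence-associated beta-galactosidase, because island methylation also accumulates in cells that are still dividing.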